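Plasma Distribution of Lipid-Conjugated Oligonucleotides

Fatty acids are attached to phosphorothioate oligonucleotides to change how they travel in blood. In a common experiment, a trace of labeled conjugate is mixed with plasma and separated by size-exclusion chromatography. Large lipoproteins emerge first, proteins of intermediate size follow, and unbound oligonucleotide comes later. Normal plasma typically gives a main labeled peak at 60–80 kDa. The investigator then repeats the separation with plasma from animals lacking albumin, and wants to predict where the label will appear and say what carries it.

Rank every plausible carrier by its concentration divided by its dissociation constant, and include proteins that bind the backbone. A list containing only fatty acid carriers suggests that the label must move to lipoproteins once albumin is gone, which can overestimate carrier size severalfold. Histidine-rich glycoprotein (HRG) binds phosphorothioate oligonucleotides with low-nanomolar affinity, with or without palmitate, and is close to albumin in size.

Begin by measuring Kd for both conjugated and unconjugated oligonucleotide against albumin, HRG, transferrin, HDL and LDL. Fluorescence polarization with 2 nM probe is suitable.

Next, calculate w = C/Kd for each carrier, where C is the molar concentration of binding sites. At trace probe levels, its share is approximately w/(1 + Σw). Typical weights are a couple of thousand for albumin, a few hundred for HRG, and a few tens for each lipoprotein. LDL binds tightly, but there are too few particles for it to dominate.

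Then delete the albumin term and substitute concentrations measured in the deficient plasma, where most other proteins roughly double. Sum the shares within each elution window. For a palmitate conjugate, expect the main peak to remain at 60–80 kDa, with little lipoprotein signal.

Check the prediction in whole plasma, alongside free probe and unconjugated controls, and titrate each plasma to compare overall affinity. Finally, selectively deplete the suspected carrier and add it back. Loss and restoration of the peak identify a carrier, whereas elution position cannot distinguish proteins of similar size.

The evidence for this pattern is thin, and HRG remains an unconfirmed candidate, so the depletion step matters. The calculation is only a rough equilibrium guide. Columns can lose rapidly dissociating complexes, scarce carriers may saturate at therapeutic concentrations, and cholesterol conjugates, other backbones or other species may behave differently.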